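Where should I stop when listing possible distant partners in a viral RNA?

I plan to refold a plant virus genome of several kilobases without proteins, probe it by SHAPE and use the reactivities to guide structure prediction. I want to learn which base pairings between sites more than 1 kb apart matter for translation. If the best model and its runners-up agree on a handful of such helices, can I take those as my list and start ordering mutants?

Run a second fold with the SHAPE data left out, and take candidates from both. In refolded, protein-free tomato bushy stunt virus RNA, SHAPE-directed folding finds some functional long-range pairings and omits others. Neither suboptimal structures nor small parameter changes bring the missing ones back, so agreement among your runners-up does not show that the list is complete. For another virus, treat such omissions as possible.

Part of the reason is that some functional pairings are largely unformed in the refolded sample. SHAPE averages flexibility over all molecules and does not identify partners, so its restraints favor models without those pairings.

1. Fold with SHAPE restraints and unlimited pairing distance, starting with a slope of 2.6 and an intercept of −0.8 kcal/mol. Use identical settings for the unrestrained fold, apart from the data.

2. Pool the long-range helices from the two optimal structures. Keep the SHAPE-directed ones, since that fold finds functional helices that thermodynamics alone misses. The extra fold is cheap, but expect only partial recovery. Its benefit rests on one known pairing, and its rate of false leads is unknown.

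3. Retain candidates that have a reactive strand or are given another partner in one model. Functional pairings can show either feature. Reactivity may help you set the testing order.

4. Look for any known or covarying long-range pairings in the pool. If one is absent, the first things to try are releasing any forced terminal structures and running a pseudoknot-aware or direct complementarity search.

5. Disrupt each strand separately, with changes designed to restore pairing when combined. Retest weak effects under competition, which can expose defects that barely show in a mutant assayed alone.

Order the two disruptive mutants and the compensatory double for each pooled candidate, and accept the helices for which disruption impairs translation and compensation restores it.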